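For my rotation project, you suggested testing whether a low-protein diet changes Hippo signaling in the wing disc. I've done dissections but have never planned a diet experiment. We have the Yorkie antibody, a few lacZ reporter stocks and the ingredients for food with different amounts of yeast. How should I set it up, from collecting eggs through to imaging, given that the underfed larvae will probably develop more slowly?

I'd compare two yeast levels, match larvae by developmental stage, and use ex-lacZ plus fj-lacZ or diap1-lacZ as the main readouts. Run a pilot first to measure the delay, which may be several days.

- Make food with 100 and 20 g/L yeast, keeping everything else constant. Try 10 g/L if growth barely changes, and add no live yeast.
- Collect eggs for four hours on juice plates at 25°C. A day later, transfer 30 hatchlings per vial, with at least three vials per diet.
- Record pupariation time, survival and pupal size in the pilot, then stagger collections so both groups are ready together.
- Dissect wandering larvae of one sex. With 0.05% bromophenol blue in the food, you can match them by gut clearing.
- Fix for 20 minutes in 4% formaldehyde, then stain both groups in parallel for beta-galactosidase, Yorkie and DAPI.
- Image 10 to 15 discs per diet at identical settings, and repeat three times. Measure pouch reporter intensity, disc area and nuclear versus cytoplasmic Yorkie blind.

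Low protein can reduce beta-galactosidase synthesis generally, so include a Hippo-independent reporter such as arm-lacZ. It also lowers TOR signaling, and inhibiting TOR can make Yorkie more nuclear in the pouch while its target transcription falls. Diet may not do the same, but localization shifts can also be subtle, so judge activity by the reporters. Use at least two, since ex-lacZ can miss mild TOR inhibition.

If survival is poor or staging too scattered, rear everyone on rich food, switch diets in mid third instar, and dissect 12 to 24 hours later.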